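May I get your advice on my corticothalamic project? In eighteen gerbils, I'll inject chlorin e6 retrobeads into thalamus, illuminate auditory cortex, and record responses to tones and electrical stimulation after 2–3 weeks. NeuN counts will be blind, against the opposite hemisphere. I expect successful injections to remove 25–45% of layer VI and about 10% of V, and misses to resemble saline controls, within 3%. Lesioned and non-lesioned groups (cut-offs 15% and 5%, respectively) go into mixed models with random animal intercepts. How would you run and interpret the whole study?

The opposite hemisphere is a fair reference only if it escapes the lesion and is otherwise comparable. Auditory corticothalamic projections are overwhelmingly ipsilateral, and killing requires both transported chlorin e6 and light, so contralateral loss should be negligible. Sectioning differences or natural asymmetry would need to approach 25% to imitate a successful lesion. Saline controls within 3% would exclude that, along with substantial killing by illumination alone.

The cut-offs could matter if many animals lay near them. Here, however, misses should fall within 3% and successes at 25–45%, so any boundary between 5% and about 20% assigns the same animals to the same groups. An occasional intermediate animal can be excluded from the group comparison by a prior rule and retained in a secondary analysis of continuous loss.

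Hits and misses could also differ in needle damage to the auditory thalamus. A small track is unlikely to dominate responses weeks later, and on-target saline injections control for it. Preserved early tone-evoked input to the middle layers would provide further reassurance.

The study can therefore run as planned. Allow time for retrograde transport, keep illumination, anaesthesia and stimulation depth consistent, and record at matched tonotopic sites after 2–3 weeks. Verify injection sites, count NeuN by layer in matched sections, and classify on layer VI loss. Fit group, stimulus and their interaction with random animal intercepts, adding stimulus slopes where supported, and pool misses with saline controls if their responses agree. Greater loss in VI than V fits the anatomy, since both project to thalamus but VI contributes far more cells. Group differences can then be read as effects of partial, predominantly layer VI corticothalamic neuron loss, including their local collaterals and any compensation during recovery.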